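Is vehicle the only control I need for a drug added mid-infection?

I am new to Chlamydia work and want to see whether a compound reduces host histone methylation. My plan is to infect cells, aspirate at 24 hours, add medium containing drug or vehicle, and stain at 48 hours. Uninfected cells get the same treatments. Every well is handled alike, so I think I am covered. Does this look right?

Add infected wells that you leave completely alone. A medium change at 24 hours can erase part of the hypermethylation by itself. Drug versus vehicle stays valid, but you have less phenotype to work with, and identical handling hides that.

Preferably, skip aspiration too. Mix drug stock or solvent into about 100 µL of each well's own medium and put it back. If you must replace the medium, do so for both groups and keep the untouched wells. The effect is known from HeLa cells, so compare fed and untouched wells in your line.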